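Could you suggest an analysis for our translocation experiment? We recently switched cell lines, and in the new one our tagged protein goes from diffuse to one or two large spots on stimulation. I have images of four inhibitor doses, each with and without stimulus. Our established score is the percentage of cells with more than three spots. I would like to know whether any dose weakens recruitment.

Replace that score, because it calls your responders negative. Mean counts can also miss partial inhibition, since spots can shrink and fade without vanishing.

Before comparing doses, segment your controls and confirm that the largest spots are retained. In every cell, add up the spot areas, then divide mean spot intensity by the mean intensity of the rest of the cytoplasm. Compare these two measures with stimulated vehicle wells across independent plates. Report the fraction of spotless cells too, as their area is zero and their ratio is undefined. Smaller, dimmer spots support weaker recruitment even when their number holds steady.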